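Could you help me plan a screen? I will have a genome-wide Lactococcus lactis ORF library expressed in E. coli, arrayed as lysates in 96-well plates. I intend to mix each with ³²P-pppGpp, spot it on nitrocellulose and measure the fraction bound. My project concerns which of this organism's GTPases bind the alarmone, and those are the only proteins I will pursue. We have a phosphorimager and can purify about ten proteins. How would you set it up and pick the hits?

A whole-library pass with unlabeled GTP is worth adding when you want to discover selective binders, since one of those can fall just short in a plain screen and stand out with competitor. That benefit is known for a single target. You are after GTPases, however, which bind GTP by definition. The competitor could hide the very proteins you want, so the usual screen without it is right.

1. Grow, induce and lyse the library under uniform conditions. Keep the genome-wide arrangement, so that most wells on each plate are nonbinders and provide a sensible baseline.

2. Prepare empty-vector lysate as a negative control and, if available, a lysate containing a known pppGpp-binding GTPase as a positive control.

3. Mix each lysate with about 0.2 nM ³²P-pppGpp in binding buffer containing magnesium. Add no competitor, and give all plates the same incubation time.

4. Spot equal volumes on dry nitrocellulose, let them dry and image them. Protein holds bound probe near the center, while free probe spreads outward.

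5. Calculate the fraction bound by correcting the central signal for the free probe in that area and dividing by the total signal in the spot.

6. For each library well, subtract its plate's mean fraction bound and divide by that plate's standard deviation. A Z-score above 2.5 is a workable definition of a hit.

7. Check the identities of the hit clones, select the GTPases and retest them from fresh lysates. If an expected GTPase is negative, check that it was expressed and soluble before concluding anything about binding.

8. Purify the reproducible candidates and measure pppGpp binding curves. You can add GTP competition at this stage to compare the two nucleotides, and loss of signal would be no reason to reject a GTPase.

Go ahead with one competitor-free screen, and spend your ten purifications on its strongest reproducible GTPase hits.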